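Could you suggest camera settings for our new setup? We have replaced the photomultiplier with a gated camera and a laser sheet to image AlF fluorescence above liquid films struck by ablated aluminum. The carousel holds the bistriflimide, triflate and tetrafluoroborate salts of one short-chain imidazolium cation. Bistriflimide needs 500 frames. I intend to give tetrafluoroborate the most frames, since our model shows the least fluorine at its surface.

Give the extra frames to triflate. Anion identity can shift AlF yield more than tenfold at similar fluorine exposure, whichever detector you use, so plan from each anion's measured response. Relative to bistriflimide, start with r = 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Multiply your frame count by 1/r if signal shot noise dominates, or 1/r² if background does. Tetrafluoroborate then needs roughly 500 frames, while triflate at 0.07 needs about 7,000 or 100,000. These ratios rest on one apparatus, so confirm them by alternating each film with bistriflimide at identical fluence.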